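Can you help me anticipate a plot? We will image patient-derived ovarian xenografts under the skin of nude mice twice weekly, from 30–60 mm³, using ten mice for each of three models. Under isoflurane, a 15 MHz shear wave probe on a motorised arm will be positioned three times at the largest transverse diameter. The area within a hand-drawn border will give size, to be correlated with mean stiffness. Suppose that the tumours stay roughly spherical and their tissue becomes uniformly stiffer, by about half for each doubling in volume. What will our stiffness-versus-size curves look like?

Your first dependency is whether one outlined section represents volume. It would fail if the tumours flattened or became lobed as they grew, but for rough spheres the largest area scales as volume to the two-thirds power. Missing the centre of a 4 mm radius tumour by 0.5 mm loses under 2% of the area. A border error of 0.2 mm changes it by about 10%, which is small beside several-fold growth.

The probe and gel do more than transmit sound. Compression stiffens tissue, and if larger tumours were pressed harder, the curve would steepen artificially. To rival a 50% rise per doubling, though, you would need substantial and steadily increasing indentation. The motorised arm and a visible gel gap should prevent that.

Isoflurane lowers blood pressure and, along with cold gel, cools the mouse, which can shift tumour perfusion and stiffness slightly. These effects should be similar at each brief session, especially with warmed gel and a heated stage, so they are unlikely to create or hide your trend.

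Stiffness should therefore scale as volume to the power 0.585, since that is log 1.5 divided by log 2, and as area to the power 0.88. Expect rising curves that look almost straight, with a slight downward bend and about a 1.84-fold increase for each doubling of area. For illustration, a tumour reading 10 kPa at 60 mm³ (about 19 mm²) would read 15 kPa at 29 mm², 23 kPa at 47 mm², 34 kPa at 74 mm² and 51 kPa at 118 mm², when its volume is 960 mm³. Each model should show a strong positive correlation, with most scatter among the smallest tumours. On log-log axes, the three should form roughly parallel lines with slopes near 0.9, offset by any differences in starting stiffness.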